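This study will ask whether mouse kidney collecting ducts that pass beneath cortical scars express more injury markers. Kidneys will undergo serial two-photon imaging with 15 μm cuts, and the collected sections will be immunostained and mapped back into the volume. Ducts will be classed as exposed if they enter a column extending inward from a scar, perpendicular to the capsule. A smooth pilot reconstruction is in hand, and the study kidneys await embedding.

Exposure will be assigned only after correcting lateral drift. Even smooth stacks can shift a few hundred microns along one axis, which would put the wrong deep ducts beneath a scar. Tissue-based alignment would confuse that shift with the ducts' real course.

1. We will embed each kidney with spherical 90 μm fluorescent agarose beads visible in both microscopes, targeting a few hundred per plane.
2. We will fit bead centres, discard poor fits, and retain nearest-neighbour matches spanning at least two physical sections.
3. Because a sphere's centre stays laterally fixed with depth, each matched displacement estimates a difference between plane offsets. We will solve for all offsets jointly in x and in y by least squares, weighting each match by the inverse of its summed centre variances and fixing the first plane.
4. After subtracting the offsets, we will register each stained section by an affine fit to at least 20 beads.
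5. Classification will proceed once held-out beads show no systematic lean.

Blade pressure is an unproven explanation for drift, so we will compare offset trends with cutting direction.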